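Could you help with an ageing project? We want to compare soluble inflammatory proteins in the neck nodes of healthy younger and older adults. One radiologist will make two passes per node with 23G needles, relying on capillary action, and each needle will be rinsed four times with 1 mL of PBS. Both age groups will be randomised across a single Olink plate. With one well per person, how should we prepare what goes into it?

Batch effects are what most people fear in a group comparison, but your single randomised plate deals with those. The harder problem is that you start with a minute, unmeasured amount of material and add a fixed, much larger amount of liquid. In any such measurement, the reading reflects how much was collected as well as what it contained, and a meagre collection can do more harm than an impure one.

Here, microliters of node fluid are diluted roughly a hundredfold. A poor pass will lose the scarcer proteins and add scatter that could bury an age difference. Combining rinses only weakens the sample, since the later ones carry less protein.

Dilution alone doesn't tell you which pass to choose. Although the untouched node sounds preferable, the second pass appears to yield more protein and better agreement between donors. The evidence is slim, and the idea that the first puncture frees fluid is untested.

So give the well to the first rinse of the second pass. Use a fresh needle in the same node, collect each ice-cold rinse separately, spin at 400 g for five minutes, and freeze the supernatants at −80°C. Note any redness, but keep the sample, because blood carryover doesn't seem to explain the richer profile. To check that in your volunteers, reserve a few wells in each age group for finger-prick blood, taken up in an identical needle, rinsed with 1 mL and processed alike.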